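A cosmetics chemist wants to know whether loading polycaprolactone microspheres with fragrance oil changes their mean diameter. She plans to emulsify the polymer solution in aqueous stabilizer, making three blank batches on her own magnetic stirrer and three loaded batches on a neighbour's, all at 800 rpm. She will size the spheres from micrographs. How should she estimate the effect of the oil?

Particles from a stirred emulsion begin as droplets, so their diameters reflect agitation as well as composition. Write each batch mean as:

batch mean = baseline + oil effect + stirrer effect + batch noise.

Subtracting her blank average from her loaded average gives:

observed difference = oil effect + difference between stirrers + averaged noise.

Replication shrinks only the last term. Her triplicates could agree beautifully while the middle term passes for an effect of the oil.

Matching the dials does not guarantee that term is zero. For PEG-PLGA it can reach about a third of the mean diameter. That figure rests on just two stirrer models, and whether polycaprolactone behaves similarly is an open question.

She can find out by making three blank batches on each unit with the same setting, bar, vessel and addition method. Pooling is reasonable if both the gap and the scatter between batch means are well below the smallest oil effect that matters.

It is cheaper to make the term cancel. She should prepare all six batches on her own stirrer, with the other hardware fixed, and then subtract.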